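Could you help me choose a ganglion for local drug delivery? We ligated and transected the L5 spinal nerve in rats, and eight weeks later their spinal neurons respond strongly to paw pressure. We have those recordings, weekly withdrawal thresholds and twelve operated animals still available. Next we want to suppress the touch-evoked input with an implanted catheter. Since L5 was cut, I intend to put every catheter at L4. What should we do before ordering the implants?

Find out which ganglia carry the input at eight weeks. L5 axons can grow around a ligature into the sciatic nerve, conduct within two weeks and reach the paw in three to four. An L4 catheter might therefore miss part of the signal and make a useful drug look weak.

Start with timing. Earliest arrival in days is roughly the distance to the skin divided by 4 mm/day, so 108 mm gives 27 days. Your animals are well beyond that.

Surgical technique may affect regrowth, so check your remaining rats. Under a dissecting microscope, search beneath each ligature, on its ventral side, for a strand that is translucent when young and whiter later. Do this even if the knot looks perfect.

In some rats, record from centrally cut L5 dorsal root filaments, 30–50 µm thick, during sciatic stimulation and skin probing. Cover most of the root. This destroys the pathway, and conduction velocities may misidentify fibers whose myelin is still changing.

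Use the others for the deciding experiment. Record spinal responses to pressure, free the L5 stump, divide it and every new strand at the original lesion, and repeat the recording. Afterwards, verify that sciatic stimulation evokes nothing in the L5 root. Persisting responses support targeting spared input. A drop suggests that L5 matters, either by carrying touch signals or through spontaneous firing, which the cut also largely removes.

For anatomical support, give new rats a paw injection of DiI just after transection and examine their L5 ganglia for labeled neurons at eight weeks.

Finally, measure withdrawal at a fixed spot in L4 territory. Dermatomes overlap, so report both possible sources from about week three unless one has been excluded. Whether regenerated fibers drive withdrawal is unsettled, but if L5 has reconnected, include an L5 catheter group.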